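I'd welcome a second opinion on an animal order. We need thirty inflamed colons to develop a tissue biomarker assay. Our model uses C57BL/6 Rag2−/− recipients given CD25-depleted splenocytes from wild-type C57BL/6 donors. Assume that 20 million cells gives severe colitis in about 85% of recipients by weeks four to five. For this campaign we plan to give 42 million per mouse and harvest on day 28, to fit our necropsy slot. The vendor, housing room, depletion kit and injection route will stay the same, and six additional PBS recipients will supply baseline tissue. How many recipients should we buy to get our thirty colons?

Thirty divided by 0.85 gives 36 recipients, but that assumes 42 million cells work at least as well and as quickly as 20 million. Keeping the vendor, room and route makes changes in microbiota or delivery unlikely, so the dose is what needs thought.

Splenocytes are roughly 15 to 20% CD4 T cells, so you would go from about 3.5 million to 7 million per mouse. Around half a million naive CD4 cells can cause transfer colitis, so pathogenic precursors are unlikely to be limiting. Disease depends on their vigorous expansion in an empty host, and a larger inoculum fills that space sooner, with fewer divisions per cell.

CD25 depletion also leaves behind Foxp3-positive cells with little CD25. If those are 2 to 3% of the CD4 cells, you would go from around 90,000 to 180,000 regulatory cells, and they can regain CD25 and expand. Their starting proportion is unchanged, which argues against a dramatic effect, but more regulators alongside less effector expansion could establish control earlier. I therefore see a real risk of milder or later colitis at the higher dose. I can't be sure of that reversal, but I wouldn't carry the 85% over to it.

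Day 28 is also the early edge of your window. Allowing a planning yield of 75% at the established dose, 44 recipients would give about 33 inflamed colons, with nearly a nine in ten chance of at least thirty.

I would stay at 20 million cells and buy 50 mice, 44 for transfer and six for PBS.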